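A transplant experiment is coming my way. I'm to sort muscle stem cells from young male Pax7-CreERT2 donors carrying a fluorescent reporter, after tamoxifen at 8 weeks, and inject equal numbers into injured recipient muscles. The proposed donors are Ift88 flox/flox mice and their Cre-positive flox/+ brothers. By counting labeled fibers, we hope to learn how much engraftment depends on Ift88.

The control donors are both Cre-positive and flox/+, so their stem cells will be missing an Ift88 copy before I even sort them. In young males, that already puts ciliation and early strength recovery between wild type and knockout. If engraftment tracks those traits, these donors would mask part of the knockout's defect.

I need tamoxifen-treated, Cre-positive +/+ littermates with the same reporter, which means breeding from two flox/+ parents. I'll keep cells from each genotype apart, inject equal numbers, count fibers blind, and treat the donor as the replicate. I'll also score cilia on uninjured fibers from at least four mice per genotype, using PAX7 and detyrosinated tubulin.

Is changing donors certain to uncover a larger defect? No. The one-copy effect is known for ciliation and for force in the first two weeks after gastrocnemius notexin injury, and transplanted cells could behave differently. The change does give me a reference with both copies intact, whatever the outcome. I'll request +/+ control donors and run heterozygotes as a third arm.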